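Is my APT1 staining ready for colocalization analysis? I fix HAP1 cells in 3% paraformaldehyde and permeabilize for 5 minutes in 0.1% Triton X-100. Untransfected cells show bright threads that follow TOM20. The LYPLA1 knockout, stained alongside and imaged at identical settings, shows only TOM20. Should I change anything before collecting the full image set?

Keep your protocol. Trouble arises when endogenous APT1 appears on blots but gives no specific staining, probably because its epitope is hidden. That calls for swapping Triton for retrieval (5% SDS in Tris-EDTA, pH 9.0, for 30 minutes, then 5 minutes at 95°C), which has a mixed record across labs and needs checking locally.

Your blank knockout shows that ordinary staining already detects APT1. Mitochondria are also the expected location, since the familiar Golgi pattern seems to come from fluorescent tags. Collect your images, including the knockout in each batch.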